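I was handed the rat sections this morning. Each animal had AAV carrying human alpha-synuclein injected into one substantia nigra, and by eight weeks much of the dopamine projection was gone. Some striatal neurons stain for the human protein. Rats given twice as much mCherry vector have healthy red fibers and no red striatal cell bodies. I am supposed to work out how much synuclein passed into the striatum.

Ordinarily I would count positive cells and let mCherry rule out transduction, but that control never had dying terminals. Even doubled, it cannot favor protein transfer. Vector escaping from degenerating axons and transducing striatal neurons could explain every cell. I need mCherry co-injected with the damaging synuclein dose, against mCherry alone, with equal total particles and the same capsid, promoter and interval. Red cell bodies only after degeneration would mean nonspecific spread. Vector escape rests on indirect evidence, so I will also probe those cells for transgene RNA.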